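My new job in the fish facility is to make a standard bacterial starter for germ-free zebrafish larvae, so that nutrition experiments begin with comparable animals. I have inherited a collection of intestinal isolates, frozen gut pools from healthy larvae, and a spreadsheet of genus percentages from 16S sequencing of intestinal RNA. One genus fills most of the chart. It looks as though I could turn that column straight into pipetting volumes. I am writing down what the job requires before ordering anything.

The column measures the wrong thing for pipetting. I will be mixing cells, whereas it reflects rRNA, which varies per cell with identity and growth state. The big genus may simply be rich in ribosomes, and another might lead in DNA. Choosing native strains will not necessarily save me, since a badly proportioned community can leave a host worse off than sterility.

DNA is therefore my starting point. The support for that is slim, comes from insects and is not consistent among labs, so I must check it in fish. Dead cells and 16S copy number will still bias the estimates.

First, I extract total DNA from the replicate pools using a soil kit with bead beating, and sequence V3–V4. If I can also get RNA from those same pools, I can compare leading and rare taxa at equal read depth.

Second, I pick our isolates of the dominant genera. Each gets its mean DNA abundance divided by the sum across those picked. Leaving genera out inflates the leader, so if it ends up far beyond what the pools show, I widen the membership.

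Third, I plate the food and water that conventional larvae feed in to choose a total dose.

Fourth, I culture each isolate alone, adjust all to the same viable density in nutrient-free buffer, and use the shares as volume fractions.

Fifth, I rear starter, natural-community and germ-free groups and compare survival and weight, with the dish as the replicate. Good hatching is not enough. More deaths than in germ-free dishes would point to actual harm.

Finally, I plate guts from survivors to see what established, because an imbalance can persist. If the starter disappoints, my first change will be to dilute its main member, before I look for replacements.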